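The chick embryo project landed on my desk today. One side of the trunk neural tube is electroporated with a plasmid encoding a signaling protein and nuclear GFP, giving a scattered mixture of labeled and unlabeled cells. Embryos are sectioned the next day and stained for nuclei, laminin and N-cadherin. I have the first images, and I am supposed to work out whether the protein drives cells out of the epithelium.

It is tempting to use the unlabeled cells in each section as my reference. But they touch the expressers and are bathed in whatever those cells release. If the protein mostly dislodges surrounding cells, labeled cells will look comparatively settled, and I could call a promoter of exit an inhibitor.

What I need most, then, is a separate set of embryos given nuclear GFP alone, matched for stage, axial level and electroporated fraction. The opposite side of the tube could also receive a diffusible signal, so I cannot assume it is unaffected.

I will define the same anatomical region in both sets, since neural crest cells leave the dorsal tube normally. Within it, I will classify each neural cell by GFP and by whether it lies inside the epithelium, at its border or outside. I will need a lineage marker to distinguish unlabeled emigrants from surrounding mesenchyme.

Next I will divide cells outside by cells counted, for everything together, for unlabeled cells and for labeled cells. From each fraction I will subtract its counterpart in the GFP-only embryos. That gives me the overall effect, the neighbor effect and the effect in expressers, which includes feedback from their surroundings. Differences remain usable where control exit is zero.

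N-cadherin at junctions gets the same three comparisons, position for position, with unchanged microscope settings. I must not scale it to nearby unlabeled cells. I will include a mesenchymal marker too, as retained cadherin does not rule out a partial transition.

I will calculate contrasts per independent electroporation session, size the experiment from pilot variability and present the overall effect first.

Finally, unlabeled cells might have diluted out the plasmid. To establish an influence on neighbors, I would combine separately marked, never-electroporated cells with test or control tissue and score them. Without that, my wording stays at "consistent with."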